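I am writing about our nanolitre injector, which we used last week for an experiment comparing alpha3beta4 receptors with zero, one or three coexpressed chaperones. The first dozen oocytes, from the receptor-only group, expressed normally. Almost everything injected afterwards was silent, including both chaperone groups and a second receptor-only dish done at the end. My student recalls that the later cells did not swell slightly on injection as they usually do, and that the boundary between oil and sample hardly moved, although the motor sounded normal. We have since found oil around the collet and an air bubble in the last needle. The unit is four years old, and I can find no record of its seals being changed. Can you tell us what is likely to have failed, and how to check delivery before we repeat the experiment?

Most likely a worn or misassembled plunger seal is leaking oil and admitting air, which absorbs the stroke. The later oocytes probably received little RNA, so the chaperones remain untested.

1. Replace the seals, checking their order and orientation against the manual. Look for glass fragments and a bent plunger.
2. Backfill a fresh needle of the specified glass with mineral oil, excluding all bubbles, and tighten the collet.
3. Inject water into oil over a stage micrometer. A 50 nL sphere measures about 0.46 mm across. Check consistency over 30 strokes.
4. If delivery falters, try a wider tip, since blockages also force oil backwards. Persistent leakage or a stationary plunger warrants servicing.

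When repeating, spin the RNA, watch the meniscus at every injection, and inject receptor-only controls first and last.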